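If you measure tagged proteins by luminescence, you naturally assume that light above the buffer blank means tag. But put your protein in delivery particles and that can fail. Untagged particles give light too, possibly because their proteins weakly switch on the detection enzyme, so you can report cargo that isn't there.

A chemist can be fooled in the same way. She pumps acid and base into a shallow well to make and unmake a surfactant, and credits it with the swirling that follows. Yet the feeds stir the well even when no surfactant can form, perhaps through density differences. Both people have overlooked what their delivery system does unaided.

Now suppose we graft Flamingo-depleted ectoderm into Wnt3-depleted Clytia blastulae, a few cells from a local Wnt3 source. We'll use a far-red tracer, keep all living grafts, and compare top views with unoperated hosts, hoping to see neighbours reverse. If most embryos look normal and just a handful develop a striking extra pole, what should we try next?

Notice that our treated embryos get both a knockdown and a piece of tissue to carry it, while our controls get neither. Whatever the carrier does will pass for gene function. That tissue is our particle, our feed. If we optimise for striking poles, we may just be perfecting bad surgery.

You see, a Clytia graft that fails to integrate fully can become an aboral pole with no candidate knockdown, probably through strain or altered adhesion, and the host relays that orientation a long way. The normal embryos need a separate fact, which no analogy would give you: close to Wnt3, reversal by core polarity knockdowns is masked.

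So move the grafts farther away, and make controls that differ only in the knockdown. Because healing varies, inspect every embryo, uncompressed, in side views of cortical actin before you look at basal bodies. Tally protrusions, rosettes and rings of elongated cells separately. Then, around the flush grafts that remain, look for reversal on the aboral side with oral and lateral neighbours undisturbed.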